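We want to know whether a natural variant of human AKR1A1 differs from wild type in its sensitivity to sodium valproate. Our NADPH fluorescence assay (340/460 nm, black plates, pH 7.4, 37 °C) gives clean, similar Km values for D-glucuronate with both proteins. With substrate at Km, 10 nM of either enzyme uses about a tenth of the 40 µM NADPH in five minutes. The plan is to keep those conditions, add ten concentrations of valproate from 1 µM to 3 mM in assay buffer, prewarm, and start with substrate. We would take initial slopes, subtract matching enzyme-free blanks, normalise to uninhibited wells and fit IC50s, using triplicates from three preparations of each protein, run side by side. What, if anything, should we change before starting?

Using a tenth of 40 µM NADPH in five minutes means about 4 µM turnover, or 400 cycles per enzyme molecule. A much shorter read would give too little change against the starting fluorescence, while a much longer one would invite curvature from product accumulation. This interval looks reasonable, and the clean Km fits suggest adequate precision.

Much lower NADPH would risk depletion, and much higher NADPH would flatten the fluorescence response by absorbing the excitation light. At 40 µM in a shallow well, that effect should be modest and shared by both proteins. Valproate has no appreciable absorbance at these wavelengths, and matching blanks cover spontaneous NADPH loss.

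The enzyme concentration would put a floor under the IC50 only if inhibition approached the nanomolar range. At 10 nM, it is a hundredfold below even the lowest dose. At the other end, 3 mM sodium valproate should remain soluble and barely disturb a properly buffered assay. I expect the midpoint in the tens to hundreds of micromolar, comfortably within the series.

Substrate concentration matters because valproate may bind preferentially to the enzyme carrying oxidised cofactor. Very little glucuronate could then weaken inhibition, while saturating it would strengthen inhibition towards a limit. Competitive binding would reverse that trend. Both proteins sit at their similar Km values, however, so the comparison is fair as a measure of sensitivity under these conditions, without establishing binding affinity.

An unstable variant could mislead at 37 °C, but matching activity and clean kinetics give no hint of that. Running independent preparations side by side addresses batch and day effects.

I would go ahead unchanged, with the ten concentrations spaced logarithmically. My one precaution is to fit an IC50 for each preparation and compare their logarithms, treating the three preparations as the independent replicates. I am confident that the design is sound for detecting a substantial difference, although a small shift could remain unresolved.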